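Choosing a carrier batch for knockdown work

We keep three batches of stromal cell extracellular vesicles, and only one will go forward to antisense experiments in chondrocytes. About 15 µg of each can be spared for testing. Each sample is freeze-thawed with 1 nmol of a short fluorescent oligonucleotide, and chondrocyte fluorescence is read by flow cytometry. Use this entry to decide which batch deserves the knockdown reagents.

1. Skip ultracentrifugation after loading unless you have verified recovery. At this scale, one spin can erase nearly all vesicle-associated signal and make a good batch look useless.
2. Add each entire mixture to cells in a final 250 µL, so that no vesicles are discarded.
3. Give control wells 1 nmol of oligo in the same buffer and volume, because free oligo contributes fluorescence too.
4. After 4 hours, wash the cells and rank batches by fluorescence above that control. This measures the vesicles' contribution, although knockdown still needs testing.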